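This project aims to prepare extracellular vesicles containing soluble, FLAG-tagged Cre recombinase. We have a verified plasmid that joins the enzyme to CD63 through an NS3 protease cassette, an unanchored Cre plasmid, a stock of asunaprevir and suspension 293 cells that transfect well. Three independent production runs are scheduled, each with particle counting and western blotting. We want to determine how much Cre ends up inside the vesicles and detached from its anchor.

The primary preparation will be produced without asunaprevir. Cleavage appears slow enough that some intact fusion is sorted into forming vesicles and releases Cre there. Inhibiting production and washing afterward would leave nearly all cargo attached, since holding isolated vesicles at 22 or 37°C for up to 72 hours gives no appreciable further cleavage. The reason is unresolved, and we will regard the cleaved fraction as final at isolation.

1. We will grow transfected cells at 37°C in serum-free, drug-free medium.
2. Each run will include two small controls. Fusion produced in 3 µM asunaprevir will identify the uncut band, and unanchored Cre will measure passive loading, which should be negligible.
3. At 48 hours, we will isolate vesicles at 4°C by differential centrifugation, iodixanol flotation and a PBS wash. They will be analyzed immediately or frozen at −80°C, with no warm incubation.
4. We will probe cell and vesicle samples with an antibody that recognizes released Cre. The free band should match Cre plus its remaining tags, with fusion roughly 60 kDa above it, depending on construct and glycosylation.
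5. For each run, we will report free/(free + fusion) and free signal per particle. Both are needed because cleavage before sorting could produce a high fraction in poorly loaded vesicles.
6. We will call free Cre luminal only if it withstands proteinase K alone and is digested when detergent is added.

If free Cre is scarce, we will revise production conditions or substitute a DnaB mini-intein modified for C-terminal cleavage, which can load more free cargo but also stops cleaving after isolation.

We set no numerical pass mark, because support for this approach is limited to representative blots of one cargo in one line. Reduced drug doses, early withdrawal, extended dialysis and faster cassettes are untested, and would each require a drug-free comparator and a cleavage time course. Delivery will be assessed separately.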